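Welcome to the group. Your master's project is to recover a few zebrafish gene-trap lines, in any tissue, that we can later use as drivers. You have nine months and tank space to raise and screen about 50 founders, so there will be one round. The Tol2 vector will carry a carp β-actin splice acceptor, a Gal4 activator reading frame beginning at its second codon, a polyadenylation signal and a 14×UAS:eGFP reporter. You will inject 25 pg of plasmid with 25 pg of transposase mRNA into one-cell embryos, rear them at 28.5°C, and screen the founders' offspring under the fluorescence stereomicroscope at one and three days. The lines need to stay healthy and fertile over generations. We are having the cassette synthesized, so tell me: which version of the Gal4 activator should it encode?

My first instinct is an attenuated activator such as Gal4FF. Strong Gal4-VP16 expression can be toxic, and you need lines that breed for years. But that choice assumes a weaker activator will still give visible fluorescence from this particular trap, so I should look at how much protein it will make.

The reading frame starts at its second codon, so it has no start codon of its own. Expression requires insertion in a transcribed gene, in the right orientation, with splicing into the right frame. The product is then a fusion with part of the host protein, made at that gene's level, and it may be unstable or poorly delivered to the nucleus. Productive insertions will be a minority, and many may supply little working Gal4. The success of attenuated versions in constructs with their own promoter or start codon does not establish that they would be visible here.

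Could the 14×UAS make up the difference? It amplifies the signal, but still needs enough activator, and such repeats are prone to silencing over generations. You are also screening by stereomicroscope, so a faint trap will look like no trap. With about 50 founders and one round, you could raise perfectly healthy fish and discover too late that few or none score positive.

How serious is toxicity by comparison? Injected embryos should make little Gal4 from a promoterless cassette without a start codon, so I don't expect it to cost many founders. Some insertions in strongly expressed genes may be harmful, but you need only a few lines in any tissue and can discard those. Disruption of the trapped gene is a risk with either version and is usually tolerated in heterozygotes. An intermediate activator such as KalTA4 is tempting, but it also gives up some strength without our knowing how much we can spare.

I would encode full-strength Gal4-VP16. I'm moderately confident, since the yield advantage is inferred, but a sickly line can be dropped while an empty screen cannot be repeated. Maintain the lines by outcrossing, and keep those whose carriers survive and breed as well as their nonfluorescent siblings.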